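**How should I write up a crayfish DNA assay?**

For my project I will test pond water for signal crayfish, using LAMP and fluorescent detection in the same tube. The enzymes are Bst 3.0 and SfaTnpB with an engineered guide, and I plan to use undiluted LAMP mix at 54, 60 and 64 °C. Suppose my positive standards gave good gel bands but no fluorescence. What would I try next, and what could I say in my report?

Bands without fluorescence arise when the polymerase copies the target but the nuclease leaves the reporter uncut. Your enzymes do exactly that in full-strength mix across 54–65 °C, so your whole range is too warm.

Move to 46–48 °C and a diluted reaction with 1.0–1.5 μl of primer mix per 35 μl. That is where the pair detects best, typically down to a few copies per microlitre. Check your own limit with crayfish DNA diluted in pond extract, plus blanks. Score the fluorescence even if the bands vanish.

You can safely write that LAMP primers and polymerase jointly inhibit SfaTnpB, and that "additional weakening by heat is the likeliest reason for much of the loss at 60 and 64 °C". Writing "heat destroyed the enzyme in every tube" would overreach, particularly as it remains active alone to about 55 °C. For 54 °C, you may suggest too much amplicon or an unstable nuclease–guide complex, provided you offer them only as possibilities.

I would change the plan now and start with the leaner mix at 48 °C for 40 minutes.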